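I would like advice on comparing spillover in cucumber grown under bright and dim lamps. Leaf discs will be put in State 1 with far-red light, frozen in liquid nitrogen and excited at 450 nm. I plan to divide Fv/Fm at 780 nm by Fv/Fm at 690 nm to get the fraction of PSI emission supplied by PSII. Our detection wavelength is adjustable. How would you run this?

Choose the channel after a scan. In these leaves, Fv/Fm dips near 750 nm and then rises, so 780 nm gives higher apparent spillover. Measure R = Fv/Fm in both groups at 10 nm intervals over 730–780 nm, try the minimum, and report 780 nm alongside it.

Direct PSII light also mimics spillover, so use S = (R/R690 − γ)/(1 − γ), with γ as its share of Fm. Show S for γ from 0 to 0.20, a workable span at 760 nm. A common γ cannot alter the ranking, so claim a growth-light effect only if it withstands separate values for the two groups.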